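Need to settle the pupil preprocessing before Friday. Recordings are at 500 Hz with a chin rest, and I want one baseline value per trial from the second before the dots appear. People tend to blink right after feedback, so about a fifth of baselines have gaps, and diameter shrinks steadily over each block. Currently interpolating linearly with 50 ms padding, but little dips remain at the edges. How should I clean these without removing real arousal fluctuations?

Widen the padding first, to about 100 ms before each gap and 150 to 200 ms after. Those dips are most likely the eyelid still partly covering the pupil, so your interpolation is anchored on falsely small values.

Work on the continuous recording. Merge gaps less than about 100 ms apart, pad them, interpolate linearly, and only then apply a zero-phase 4 Hz low-pass filter, since filtering earlier smears the artefacts. Leave gaps longer than about 500 ms before padding as missing. To check, average the traces aligned to blink onset and offset. If sharp dips survive, use a velocity threshold to find each blink's edges. A shallow dip lasting a few seconds is more likely the pupil's own response to the blink, which is better handled with time since the last blink as a covariate.

Take the mean of the one-second window, keeping trials with at least 50% real samples after padding. If that loses too many, use the last 500 ms for all trials, as it is further from the feedback blinks. Avoid dropping every baseline with a gap, because blinking may depend on the previous outcome.

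The steady shrinkage may well be real declining arousal, so keep it in the cleaned data and skip high-pass filtering. For trial-to-trial effects, include trial number within block in your model, which stops a shared time trend from masquerading as a pupil effect. If slow arousal changes matter too, also report the model without it. Z-score within participant rather than within block to preserve block differences, and include previous feedback, since its pupil response can spill into the baseline.

Before Friday, try this on three or four people, including your heaviest blinker, and freeze the settings before looking at behavioural effects. Later, rerun the main analysis on blink-free trials to confirm that interpolation isn't driving it.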